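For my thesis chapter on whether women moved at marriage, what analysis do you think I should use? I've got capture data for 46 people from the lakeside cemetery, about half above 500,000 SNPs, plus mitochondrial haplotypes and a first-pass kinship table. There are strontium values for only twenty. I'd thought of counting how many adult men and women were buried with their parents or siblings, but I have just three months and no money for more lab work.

I would build on your counting idea and make the main analysis a comparison of how closely adult women and men are related to the rest of the cemetery. It needs no new data and fits comfortably into three months.

1. Spend the first three weeks firming up genetic sex and kinship with READv2 or KIN. Keep the lower-coverage people, since several thousand shared SNPs usually suffice for close relatives, and mark pairs with too little overlap as unknown. If your table came from lcMLkin, it can occasionally show a parent and child as siblings, even above 500,000 SNPs. Before assigning generations, plot smoothed mismatch rates along the chromosomes for every first-degree pair. Parent and child stay near 0.75 times the unrelated rate, while siblings have long stretches at 0.5, 0.75 and 1. Leave unclear pairs as first degree.
2. Draw pedigrees and count adults of each sex with a parent or adult sibling present, comparing them with Fisher's exact test. Keep those linked only through children separate, because an incoming mother has relatives too. Adult sons buried with parents, while adult daughters are missing, would be your clearest evidence.
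3. Calculate each adult's mean relatedness to the other adults and test the sex difference by shuffling sex labels among individuals 10,000 times. Repeat without each person's descendants, and without the largest family, to see what drives the result.
4. Compare mitochondrial diversity with Y haplogroup diversity, if your capture allows it. Many maternal and few paternal lineages would support female movement, though the markers differ in resolution.
5. Plot the twenty strontium values by sex and pedigree position. Treat them as corroboration, since numbers are small and moves within similar geology are invisible.

If you have 1240k or similar data and someone nearby has imputation running, ancIBD is a worthwhile extra for people above roughly 500,000 to 600,000 SNPs. It gives a second check on parents and children, who share nearly the whole genome in a few very long segments. It can also reveal whether apparently unrelated women were distant cousins, but I would give it two weeks at most. If close relatives prove scarce, rely on pairwise mismatch rates by sex instead.

Fix your definition of an adult before testing, and keep the last month for writing. Report effect sizes with intervals, because 46 people can reveal a strong bias but easily miss a modest one, and acknowledge that burial place only approximates residence.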